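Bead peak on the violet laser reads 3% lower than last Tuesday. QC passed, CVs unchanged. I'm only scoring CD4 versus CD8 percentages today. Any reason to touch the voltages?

No, leave the voltages where they are. A 3% shift with passing QC and unchanged CVs is ordinary day-to-day variation, and CD4 and CD8 populations are so well separated that it won't affect your percentages. Changing voltages would also mean redoing your compensation.

Run with your usual settings and check that the gates sit properly on the first sample, as you would any day.

Note the bead value in the QC log. If it keeps falling over successive sessions, or the CVs start to widen, mention it to whoever looks after the instrument.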